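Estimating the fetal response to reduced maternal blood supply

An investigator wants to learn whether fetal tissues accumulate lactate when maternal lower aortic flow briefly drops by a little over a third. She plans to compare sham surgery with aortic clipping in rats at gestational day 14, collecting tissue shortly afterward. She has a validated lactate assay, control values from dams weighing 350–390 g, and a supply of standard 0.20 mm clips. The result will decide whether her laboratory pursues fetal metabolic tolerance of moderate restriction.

Lactate values in such an experiment arise from the restriction the clip actually imposes before sampling. A standard gap of 0.20–0.23 mm leaves the aorta barely open, and even the wider end of that range passes only about 15% of baseline flow at first. These clips are associated with a 40% perfusion deficit, but perfusion pressure is not flow, and the milder tissue deficits seen after several days probably reflect compensation. An investigator relying on that figure could attribute the effects of near occlusion to moderate restriction, and so underestimate fetal tolerance.

The exposure must therefore be established before any lactate comparison.

First, state the vessel, quantity and time. Here the target is a 35–40% fall in distal aortic volume flow immediately after placement. A published clip size is useful only if its calibration matches on all three counts.

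Second, and most importantly, begin with a gap of about 0.43 mm. Support for this size is old and sparse, so keep 0.38 and 0.48 mm spacers available.

Third, verify it in pilot dams. Fit a transit-time probe beyond the clip position, on the segment between the renal arteries and the iliac bifurcation. With anesthetic depth unchanged, average flow over ten minutes before placement and five minutes after it.

Fourth, express each animal's reduction as 100 × (1 − flow after / flow before). Enlarge the gap after an overshoot and tighten it after an undershoot, moving in small increments because the relationship is nonlinear. A different clip design or size of dam requires fresh calibration.

Finally, run the sham comparison with the calibrated gap, treating the dam as the experimental unit, and report the achieved aortic reduction beside the lactate difference. Record maternal blood pressure and fetal survival, adding hindlimb assessment if dams recover. The wider clip cannot be assumed to cause the usual hypertension. Any group given the standard clip should be reported separately as severely restricted.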